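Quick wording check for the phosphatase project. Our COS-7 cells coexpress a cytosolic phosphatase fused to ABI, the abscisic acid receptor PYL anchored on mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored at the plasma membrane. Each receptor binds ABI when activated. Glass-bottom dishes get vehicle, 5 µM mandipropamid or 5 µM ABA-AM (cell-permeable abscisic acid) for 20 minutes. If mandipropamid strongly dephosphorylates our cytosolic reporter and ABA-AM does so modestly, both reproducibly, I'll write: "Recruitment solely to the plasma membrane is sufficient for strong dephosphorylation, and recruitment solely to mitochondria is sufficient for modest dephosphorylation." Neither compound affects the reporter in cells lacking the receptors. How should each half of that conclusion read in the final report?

The word carrying the weight in both halves is "solely". It requires each compound to activate only its intended receptor in cells containing both. The receptor-free control excludes direct drug effects on the reporter, but it cannot test that selectivity, because it removes the intended and unintended targets together. Basal activity of unrecruited phosphatase is a lesser concern, since vehicle accounts for it, and sufficiency does not require the two anchors to be equally expressed.

For the first half to fail, mandipropamid would have to activate the natural PYL. It is structurally unrelated to abscisic acid, and the receptor pocket had to be remodelled at several positions to accept it. An unmodified receptor lacks those changes, so appreciable mitochondrial recruitment is unlikely.

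The reverse case is stronger. PYR^Mandi descends from an abscisic acid receptor, and gaining a new ligand does not guarantee complete loss of the old one. Its pocket mutations should greatly weaken hormone binding, which favours your reading. However, ABA-AM is cleaved to a charged acid that can accumulate inside cells, so 5 µM in the dish does not cap the concentration the receptor sees. Abundant ABI could also stabilize a weakly liganded receptor.

That matters because of the pattern you anticipate. If plasma membrane recruitment is highly effective, a small amount of it could produce the entire modest response, with the mitochondrial pool contributing nothing. This would be perfectly reproducible, and images showing obvious mitochondrial recruitment could easily miss it. Removing PYR^Mandi removes that explanation directly.

Keep the first half, in which I am fairly confident: "Recruitment to the plasma membrane is sufficient for strong dephosphorylation." Write the second as: "ABA-AM causes modest dephosphorylation, although a contribution from plasma membrane recruitment through PYR^Mandi has not been excluded." Cross-activation is a credible but unproven risk. Claim mitochondrial sufficiency only once the response persists in cells expressing the phosphatase and mitochondrial PYL without PYR^Mandi.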